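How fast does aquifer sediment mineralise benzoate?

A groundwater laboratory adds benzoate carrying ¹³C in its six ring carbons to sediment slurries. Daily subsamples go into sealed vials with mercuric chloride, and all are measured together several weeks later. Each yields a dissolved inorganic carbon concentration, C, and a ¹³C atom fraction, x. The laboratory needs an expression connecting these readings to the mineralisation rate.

Begin with the measured excess, E = C × (x − natural atom fraction). It has two sources, so E = B + V, where B formed in the incubation bottle and V formed later in the vial.

Regressing E directly assumes V = 0. Yet cells sometimes withstand heavy mercury dosing and continue consuming benzoate. Positive V early flattens the slope, while positive V late steepens it. Sterilised controls contain no survivors and so cannot estimate V.

Conservation of carbon supplies a bound. If labelled benzoate falls from S₀ to Sₜ before sampling, then B ≤ 6(S₀ − Sₜ). Consequently:

V ≥ E − 6(S₀ − Sₜ).

Both concentrations must describe the moment of withdrawal. Therefore, freeze an unpoisoned companion sample immediately at every time, including zero, and measure its benzoate. Wherever the right-hand side is positive beyond combined measurement uncertainty, remove and report that vial. The retained slope, corrected for sampling, headspace and dilution and divided by the labelled fraction, gives the rate.

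Because biomass and intermediates also take carbon, a negative result does not prove V is zero. Failure frequency is unknown, so check beforehand whether fixed, label-spiked slurry water gains E during storage.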